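Dear student,

Whatever you wrongly hold fixed in a model, something else must bend to accommodate. Tell the forensic program MaSTR that a three-person DNA mixture contains four people, and one of its scores supports including outsiders, probably because the surplus place multiplies their opportunities to fit.

Or assume that every molecule of the protein KRas is ready to bind, when some probably converts slowly from a non-binding form. In a competition assay, that delay gets attributed to the competing nucleotide, whose fitted binding rate should come out too high.

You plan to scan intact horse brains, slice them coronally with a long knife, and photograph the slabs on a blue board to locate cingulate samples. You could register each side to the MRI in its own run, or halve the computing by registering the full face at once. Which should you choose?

The cheaper route presumes that both sides share one smooth surface. That is your contributor count, or your uniformly ready protein. Should it be false, in-plane stretching will disguise the depth error and misplace your samples.

I would take the first route. Human hemispheres apparently shear front to back as the fissure widens or narrows, so one cut need not be one MRI surface. I only suspect this in horses, so compare both routes against independent landmarks on a few slabs. Use a 3D mask per hemisphere, and finish with sparse displacements optimized in all three directions together. Leave room for at least the 6.5 mm depth shifts possible in humans, then blend across the midline.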